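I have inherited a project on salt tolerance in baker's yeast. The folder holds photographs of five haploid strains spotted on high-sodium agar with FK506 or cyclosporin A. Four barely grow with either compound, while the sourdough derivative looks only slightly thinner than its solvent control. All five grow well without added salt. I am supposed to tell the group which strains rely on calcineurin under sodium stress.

These photographs are the end of a chain of events. A compound enters the cell, avoids being pumped out, binds FKBP12 or cyclophilin A, and only then inhibits calcineurin. That chain could be weak for both compounds in the sourdough strain, however well it works in the other four. I should therefore expect a knockout to be more salt sensitive than these plates imply.

First, I need two independent knockouts in every background, ideally with the gene restored at its own locus, since ectopic copies may rescue only some traits. Baker's yeast has two catalytic subunit genes, so deleting the regulatory gene CNB1 is simpler.

Next, I will spot fivefold dilutions of parents and knockouts on vehicle, 1 µg/mL FK506 and 100 µg/mL cyclosporin A, with and without salt, and read them at 48 hours. I must confirm that those doses and that timing suit our medium.

My measure of dependence will be the drug-free knockout against its drug-free parent, allowing for any defect without salt. A loss of n spots is about 5^n-fold. If the knockout also grows worse than the drugged parent, inhibition was probably partial. If a drug harms the knockout, I will suspect another target, especially with FK506. Where that toxicity dominates, the drug effect is no longer a lower bound.

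Then I will compare knockouts across backgrounds, because real differences can coexist with poor inhibition. Transferring stressed cells to ordinary medium for 48 hours will help distinguish arrest from death.

Even a sourdough knockout that keeps growing on salt agar would not settle things, as it could lose its lead in broth. I will finish with triplicate shaken curves, with and without salt, for up to 96 hours.

This reasoning rests on slim evidence from another fungus, so I cannot adjust the old scores by any fixed factor.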